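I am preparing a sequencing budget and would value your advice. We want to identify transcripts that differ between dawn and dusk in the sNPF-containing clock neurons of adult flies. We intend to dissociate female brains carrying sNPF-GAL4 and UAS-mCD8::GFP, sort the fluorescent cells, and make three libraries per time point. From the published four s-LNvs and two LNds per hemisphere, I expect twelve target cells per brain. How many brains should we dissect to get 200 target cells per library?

I cannot give you a dissection number until you replace that twelve with a count from your own flies. At least one sNPF-GAL4 line gives essentially no detectable s-LNvs or LNds in females, even when a strong reporter is boosted by antibody staining. It labels mushroom bodies consistently, so you could fill a tube with fluorescent cells and sequence almost no clock neurons.

Start by crossing your stock to 40xUAS-mCD8::GFP. Entrain the female offspring, fix about five brains at zeitgeber time 20, and stain for GFP, PDF and Timeless. Identify s-LNvs and LNds from the clock markers and their positions, then tally the GFP-positive cells of each type. Use bright mushroom bodies as your assurance that the cross and GFP staining succeeded. Do not count on males to rescue the yield, because that line rarely labels their clock cells either.

If you see close to four and two per hemisphere, repeat the count with the reporter you will sort on, this time using native fluorescence. The sorter will not have the benefit of antibody amplification.

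Next, estimate recovery with a small pilot sort. Brains per library equals 200 divided by the product of visible target cells per brain and the fraction recovered. For illustration, at one-quarter recovery, twelve cells per brain would require about 67 brains, while one cell would require 800. Multiply by six for the whole project.

You also need to establish cell identity, however good the coverage is. This driver marks many other neurons, so a bulk GFP-positive library cannot be called a clock library. Use a second, validated clock label in the sort, or sequence single cells and identify them by clock transcripts. Neither approach recovers targets that the GFP gate has excluded.

Commit the sequencing money only if your measured yield gives a manageable number of brains. If the count is around zero, first try validating other drivers, starting with PDF-GAL4 for the s-LNvs and separating out the large LNvs that it also marks.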